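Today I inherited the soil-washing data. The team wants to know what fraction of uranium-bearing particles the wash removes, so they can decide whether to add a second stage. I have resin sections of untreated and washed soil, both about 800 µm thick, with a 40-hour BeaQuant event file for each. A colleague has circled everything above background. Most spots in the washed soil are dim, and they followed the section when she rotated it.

The removal fraction depends on those circles being particles. Above about 100 µm, surface air pockets can give dim, nonradioactive spots in a gas detector. They travel with the section, so rotation cannot exclude them, and spectra will not reliably help. Similar numbers of false spots in both soils would make the wash look worse than it is. The best evidence is in the timestamps I already have.

First, I will split each run into 25 equal bins and plot the fraction of every spot's counts in each, bright spots included. I must keep the opening hours.

Second, I will read the curves. Uranium grains should be flat within noise. Pockets tend to build for roughly 4–10 hours and level off, while dust and electronic artifacts tend to die away. Either kind can be erratic. A short-lived nuclide would also decline, but exponentially with its half-life.

Third, I will calculate χ² = Σ(n − m)²/m from the raw bin counts n and their mean m, merging bins until m exceeds five. The reference chi-square distribution has one fewer degree of freedom than there are bins. I have no established percentage cutoff for single spots, and flatness with few counts settles nothing.

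Fourth, I will overlay the map on an electron micrograph. A rising signal above a bubble or pit is very probably false. If doubt remains, I can polish below 100 µm, blow off the dust and reacquire, although that removes real grains too.

Fifth, I will check steady spots by elemental mapping. A missing X-ray fluorescence match will not disqualify one, since autoradiography can be much more sensitive.

Finally, I will report steady, probably false and unresolved spots separately, with thicknesses. Removal is one minus the washed-to-untreated ratio of steady spots per unit soil area, which I will recalculate with unresolved spots included. Both counts cover only roughly the top 20 µm.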